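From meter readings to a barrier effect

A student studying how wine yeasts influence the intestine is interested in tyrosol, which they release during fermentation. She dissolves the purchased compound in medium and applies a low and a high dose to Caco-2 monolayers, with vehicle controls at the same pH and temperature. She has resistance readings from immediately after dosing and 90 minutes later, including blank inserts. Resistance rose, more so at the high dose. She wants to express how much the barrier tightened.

Current crosses the medium, the support and the monolayer in series, so their resistances add:

R(measured) = R(medium) + R(support) + R(monolayer).

A blank supplies the first two terms. For membrane area A, it follows that

TEER = [R(measured) − R(blank)] × A.

This assumes that treatment adds nothing else to the path. Live yeast may violate that assumption by settling and multiplying, contributing an unknown term R(yeast). That explanation is unproven, but they do raise readings nonspecifically for about six hours, often more at higher doses, and can hide junction opening. One measurement cannot separate two unknowns, so those experiments require tracer flux.

Here the inserts received only a dissolved compound. There is no yeast term, and the standard subtraction holds.

Dividing by the starting value removes differences between inserts:

r = TEER(90 minutes) / TEER(0).

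Dividing by the vehicle response then removes shared drift:

Effect (%) = 100 × [r(treated) / r(vehicle) − 1].

She should calculate this for each dose across replicates and report a reliably positive value as a tighter barrier to ions.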